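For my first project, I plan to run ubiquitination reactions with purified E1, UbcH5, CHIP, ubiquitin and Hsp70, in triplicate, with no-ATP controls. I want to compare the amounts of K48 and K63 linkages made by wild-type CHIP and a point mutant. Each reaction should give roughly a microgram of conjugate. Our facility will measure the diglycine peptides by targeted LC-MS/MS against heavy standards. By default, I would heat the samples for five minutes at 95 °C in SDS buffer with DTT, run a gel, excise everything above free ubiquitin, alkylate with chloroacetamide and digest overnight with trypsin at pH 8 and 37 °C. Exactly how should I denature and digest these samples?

Your preparation needs to preserve the linkages, unfold ubiquitin enough for trypsin to cut it, and avoid creating anything that resembles a diglycine remnant.

K48 and K63 linkages are isopeptide bonds, which readily survive five minutes at 95 °C in SDS and DTT. That treatment does release ubiquitin held as thioesters on E1 and UbcH5, but those bonds are not what you are counting. Deubiquitinases can trim chains during the handling of lysates, but you have added none to your purified system. Folded ubiquitin resists trypsin, which would be a concern in a mild solution digest. Your chains, however, will have been denatured and fixed in a gel before an overnight digestion, a routine way to release these peptides. Iodoacetamide can leave a lysine adduct with the same mass as diglycine, and your choice of chloroacetamide largely avoids that.

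The gel slice will contain free chains and autoubiquitinated enzymes along with modified Hsp70. That would matter if you wanted linkages on Hsp70 alone, but you are comparing what the two CHIP proteins make overall. Taking everything above free ubiquitin, including diubiquitin, also avoids penalizing a mutant that makes shorter chains. Material should be ample: even if only a tenth of your microgram is ubiquitin, that is about 12 picomoles, so a linkage present at one percent gives roughly 100 femtomoles, within reach of targeted measurement. The two peptides ionize differently, which their heavy standards correct for, and any difference in their recovery from the gel should apply to wild type and mutant alike.

None of these risks gives you a reason to change your default. Heat for five minutes at 95 °C in SDS buffer with DTT, run the gel, excise everything above free ubiquitin, alkylate with chloroacetamide, and digest overnight with trypsin at pH 8 and 37 °C.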